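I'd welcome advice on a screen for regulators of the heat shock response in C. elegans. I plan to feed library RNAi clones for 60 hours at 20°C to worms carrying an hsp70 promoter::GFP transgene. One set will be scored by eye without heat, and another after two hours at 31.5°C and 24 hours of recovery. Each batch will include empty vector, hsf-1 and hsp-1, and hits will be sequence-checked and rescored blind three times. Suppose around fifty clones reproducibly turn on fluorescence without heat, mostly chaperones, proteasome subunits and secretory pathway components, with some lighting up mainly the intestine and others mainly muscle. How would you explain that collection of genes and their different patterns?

I start with what keeps this promoter quiet at 20°C. HSF-1 is restrained by chaperones, particularly HSP70 and HSP90, and becomes active when misfolded proteins compete for them. Depleting chaperones both loosens that restraint and increases misfolding. Depleting proteasome subunits lets damaged proteins accumulate. Secretory components fit too, since failed targeting or translocation into the ER can strand aggregation-prone proteins in the cytosol.

Could the fluorescence be peculiar to the transgene? I can imagine a knockdown relieving array silencing, or proteasome loss stabilising GFP. But GFP is already long-lived and this promoter has little basal activity, so slower degradation is unlikely to turn dark tissue visibly bright. Desilencing would mainly yield chromatin and small-RNA genes. To explain this collection, an artefact would have to mimic the expected biology across several functional classes, which I find unlikely.

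I also wonder whether uneven RNAi creates the patterns. Neurons respond poorly to feeding, so I would read little into their staying dark. However, intestine and muscle are both susceptible, and each lights up with some clones. A general advantage in RNAi uptake or reporter sensitivity would favour the same tissue throughout, so it cannot readily explain opposite preferences, although protein turnover could affect individual cases.

I would read these genes as a protein quality control network that normally keeps the heat shock response off through folding, degradation and trafficking, with many acting indirectly. The patterns most likely arise because tissues place different demands on shared machinery: muscle must fold and maintain its contractile apparatus, while intestine has heavy secretory and turnover loads. Each responds where its spare capacity runs out first. I would expect subunits of one complex to share a pattern, induction to require hsf-1, and endogenous hsp-70 transcripts to rise for representative hits.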